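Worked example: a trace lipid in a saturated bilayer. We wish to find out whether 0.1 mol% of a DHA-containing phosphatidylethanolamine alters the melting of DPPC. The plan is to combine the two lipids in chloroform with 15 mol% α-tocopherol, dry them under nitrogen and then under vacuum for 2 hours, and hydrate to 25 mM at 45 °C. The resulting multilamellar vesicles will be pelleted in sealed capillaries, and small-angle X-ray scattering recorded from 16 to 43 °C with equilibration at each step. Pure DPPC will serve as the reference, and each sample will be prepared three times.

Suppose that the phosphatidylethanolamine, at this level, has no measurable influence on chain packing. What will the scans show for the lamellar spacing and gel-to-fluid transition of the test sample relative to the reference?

Let's list what separates our two samples. The test contains 0.1 mol% phosphatidylethanolamine, which we suppose does nothing, and 15 mol% α-tocopherol, while the reference contains neither. Tocopherol is there as an antioxidant, but it is also a membrane component, with its hydroxyl near the interface and its branched tail among the chains. We have about one for every six DPPC molecules, and 150 for every molecule we want to study. A few mol% already disturbs the pretransition, so this amount will substantially disrupt gel packing.

What else do our steps do? Residual chloroform can lower the melting point, but two hours under vacuum should leave little in a thin film, and similarly dried references share that effect. Hydration at 45 °C is above the melting point of both samples, nitrogen limits oxidation, and sealed capillaries keep the pellets in excess water. None of these rivals the tocopherol.

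Now we can sketch the reference. It should sit at roughly 6.4 nm in the gel, rise to roughly 7.0–7.2 nm in the ripple phase near 35 °C, and melt sharply near 41.5 °C, falling to about 6.7 nm.

Our test curve will not overlay it. We should see no distinct pretransition, and melting should begin several degrees lower and spread over perhaps 5–10 °C. The low-temperature spacing will probably be larger, by roughly a few tenths of a nanometre or more, as chain tilt is disturbed and rippled or tocopherol-rich domains form. Reflections may broaden or split, with spacings drawing closer to the reference once both are fluid. These changes come from tocopherol, and we would be wrong to credit them to the trace lipid. We should compare samples with identical tocopherol content, preferably about 0.1 mol% or less, with and without the phosphatidylethanolamine. Those curves should coincide.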